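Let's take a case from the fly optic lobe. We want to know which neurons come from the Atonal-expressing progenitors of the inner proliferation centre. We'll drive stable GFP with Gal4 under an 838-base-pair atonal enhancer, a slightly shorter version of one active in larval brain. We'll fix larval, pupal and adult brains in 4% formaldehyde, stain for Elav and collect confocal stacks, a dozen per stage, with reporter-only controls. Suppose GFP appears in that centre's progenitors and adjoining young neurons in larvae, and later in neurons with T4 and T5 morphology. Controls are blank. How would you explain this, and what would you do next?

We would conclude that these progenitors give rise to T4 and T5 neurons. The enhancer switches on Gal4 in the progenitors, and stable GFP persists in their daughters, so we can follow the label from the proliferation centre through adjoining Elav-positive young neurons to cells with recognizable arbors. Blank controls show that the signal depends on the driver.

Might trimming the enhancer have redirected it to another lineage? It would have to lose its normal pattern and gain a new one in the very centre where Atonal is expressed. We see the expected progenitors labelled, with young neurons beside them, so a slight shortening gives us little reason to doubt the assignment.

Next we would fill in the lineage, staining larvae for Atonal and Dachshund to place the transition from progenitor to neuron, and making sparse, permanently marked larval clones to learn which T4 and T5 subtypes are siblings. We would then remove atonal within this lineage to ask what it contributes to their development.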